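## Mood ratings can hold while the behavioral effect fades

Mood experiments often replay a clip before each block, spread the critical trials evenly and pool them. When ratings shift after every clip, it is tempting to assume the behavioral effect was renewed too. That inference is unsafe. In adults making repeated choices without feedback, film clips keep shifting reported mood, with no detectable weakening, while their effect on choices shrinks from block to block. The initial effect is real, but pooling dilutes it. Over three blocks, expect to lose roughly a third to a half, although the decline is better established than its rate.

## Measure persistence in the choices

Code mood group as 1, 0 and −1 for happy, neutral and sad, and block as 0, 1 and 2. Fit a mixed-effects logistic regression with group, block and their interaction. The group coefficient then estimates the first-block effect, and the interaction estimates its change.

In a computational model, multiply the mood effect by λ^block, estimate λ and compare the fit with a constant-effect version. Allowing decay improves the fit in this kind of task, at the cost of one parameter per participant. Both analyses describe the fading whatever its cause, but neither prevents it.

## Why it might fade

The cause is unknown. Novel stimuli may draw more attention, giving mood more influence early on. Alternatively, repeating the same choices may settle people into a fixed rule. In that case, packing trials into the first block would gain little, and fresh stimuli or more participants with fewer trials would work better.

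## Check your schedule

Plot group differences in choices by block in pilot or existing data, and keep an even schedule where they are stable with adequate precision. Where they fall, first try concentrating critical trials after the first induction, piloting this untested schedule against an even one, and try fresh stimuli if it does not help.

## Where this applies

The fading is established in mostly young adults doing a compound-generalization task, with a 90-second clip of the same valence before each of three blocks. Other tasks, other induction methods and designs with feedback are untested, so treat persistence there as something to measure.

By default, estimate the mood effect block by block, judge its persistence from choices rather than ratings, and make front-loading the first schedule change you pilot.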